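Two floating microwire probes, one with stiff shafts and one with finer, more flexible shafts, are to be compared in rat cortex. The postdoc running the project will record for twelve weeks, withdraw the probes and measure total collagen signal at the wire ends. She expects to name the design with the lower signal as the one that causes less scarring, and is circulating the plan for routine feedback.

This ranking could reward whichever probe carries away less of the brain's surface. With Utah arrays from human cortex, the collagen over the tips can include pia that predates the implant, so its presence is not proof of scarring. Whether microwires in rats behave similarly, and whether the same test works on them, is unsettled.

I would still start with that test. Take a picture of the pial vessels at every site before inserting the probe. Keep the retrieved tissue on the wires, map its vessels by second-harmonic microscopy and fit the map to the picture using the wire positions. Because such small samples may hold few branches, have someone blind to animal identity try to pair maps with pictures. Trust the matches only if those pairings come out right.

Then review the matched wires' recordings, where large spikes speak against their having stopped at the surface.

A verified match means that a sample includes pia, with or without scar, while a sample lacking vessels stays unidentified. Report both groups for each design, and drop the scarring ranking based on total signal.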